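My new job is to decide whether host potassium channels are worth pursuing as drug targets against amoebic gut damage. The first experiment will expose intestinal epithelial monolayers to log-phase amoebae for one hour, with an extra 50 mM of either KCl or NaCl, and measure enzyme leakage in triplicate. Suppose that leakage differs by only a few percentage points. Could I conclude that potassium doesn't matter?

A near tie could mean that neither addition works or that both do, and I have no untreated challenge to tell me which. Once a supposedly neutral comparator has driven a response almost to its limit, even a much stronger agent can barely beat it.

Protein toxicity assays have this trouble. In cells with defective protein quality control, the normal version of a protein can kill as well as the disease version, probably through general expression stress, so their ratio suggests that no harm was done.

NaCl is my equivalent of that normal protein. At this dose it suppresses most amoebic killing by itself, as does choline chloride, possibly osmotically or through effects on channels. I'd expect a small gap even with potassium about threefold more potent, and I might abandon a good target because of it.

So I couldn't draw that conclusion. I need potencies, which means halving each of the three chlorides stepwise from 50 to about 1.5 mM, with killing in unsupplemented medium defined as 100%. I'll subtract salt-matched spontaneous leakage and fit the dose that halves killing. If both controls need reliably more than KCl, and potassium sulfate matches KCl per potassium ion, I'll count the protection as selective and proceed to testing host channels.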